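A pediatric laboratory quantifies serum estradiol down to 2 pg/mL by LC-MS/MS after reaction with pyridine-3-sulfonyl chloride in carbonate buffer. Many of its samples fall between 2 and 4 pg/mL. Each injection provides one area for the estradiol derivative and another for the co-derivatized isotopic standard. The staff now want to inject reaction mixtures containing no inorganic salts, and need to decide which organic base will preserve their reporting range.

Derivatization yield multiplies both peak areas equally, so it vanishes from their ratio while still setting the sensitivity. Write the analyte area as A = k × y × n, where k is instrument response, y is yield and n is the amount of estradiol. At constant noise, the smallest quantifiable n varies as 1/y. Halving the yield would move this laboratory's limit to 4 pg/mL.

The base must therefore preserve y. DMAP, the familiar catalyst, can be expected to give under half of carbonate's yield here, and roughly two-thirds with dansyl chloride. Its usefulness with the activated aryl fluoride MPDNP-F does not carry across reagents. Choose quinuclidine free base in acetonitrile, which should equal carbonate. Supply enough to neutralize all HCl, begin at 60 °C for 15 minutes, and optimize.

That ranking rests on little evidence, but the equation supplies a check. Hold n equal, desalt both preparations identically, and rule out ion suppression so that k cancels. Relative yield is then 100 × A(quinuclidine)/A(carbonate), which should approach 100%.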